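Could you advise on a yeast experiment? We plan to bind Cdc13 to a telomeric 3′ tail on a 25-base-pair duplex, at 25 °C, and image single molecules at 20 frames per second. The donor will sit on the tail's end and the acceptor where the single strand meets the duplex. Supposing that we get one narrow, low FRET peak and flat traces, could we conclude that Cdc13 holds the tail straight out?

Your conclusion would concern everywhere the tail might go, while your measurement concerns its separation from one place. Knowing a distance from a single reference point doesn't give a direction. An end can stay several nanometers from that point while pointing away from a structure or lying back alongside it.

In your construct, the tail could bend toward a stretch of duplex well away from the acceptor and transfer little energy. You would then describe a mobile complex as rigid. With human POT1, a junction acceptor does play down the tip's excursions. I can't say that Cdc13 behaves likewise, and flat traces would be no evidence that it does.

From that result alone, you could write that no close approach between the labeled sites was detected at 50 ms resolution, and that looping toward other sites remains possible. To go further, leave the donor where it is and make two more constructs, with the acceptor roughly four and eight base pairs into the duplex. Run all three side by side, each with bare and bound baselines, and look through a few hundred traces apiece. Looping near either new site should show up as larger rises there, which should persist after free Cdc13 is washed out. Only if every position stays quiet would I argue for stable extension.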